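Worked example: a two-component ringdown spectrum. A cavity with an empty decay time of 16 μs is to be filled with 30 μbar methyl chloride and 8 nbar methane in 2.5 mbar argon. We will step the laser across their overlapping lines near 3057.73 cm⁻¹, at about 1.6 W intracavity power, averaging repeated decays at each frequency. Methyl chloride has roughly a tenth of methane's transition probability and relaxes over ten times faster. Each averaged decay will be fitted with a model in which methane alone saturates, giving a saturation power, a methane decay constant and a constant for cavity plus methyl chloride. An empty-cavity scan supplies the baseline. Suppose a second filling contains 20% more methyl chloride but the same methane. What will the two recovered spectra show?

What the detector gives me is loss rate against falling power. Methane is bleached early and absorbs fully late, so the fit assigns curvature in the logarithmic decay to methane and constant loss to everything else. Without methane, I should see an almost pure exponential.

Could methyl chloride supply curvature too? Saturation power rises with relaxation rate and falls with transition probability, so its value is at least a hundred times methane's. If methane's saturation parameter starts at roughly a few to ten, methyl chloride bleaches by a few percent at most. Its much greater abundance matters only through its actual absorption, and lines that leave a measurable ringdown cannot vastly exceed methane's loss, which I roughly estimate at 10⁵ s⁻¹. I therefore expect percent-level leakage, with only a fifth of that changing between fillings.

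Could the fit trade one constant against the other? That would be serious if methane barely saturated or never recovered during the recorded decay. But 1.6 W in a narrow cavity mode should saturate this strong line at 2.5 mbar, and a few decay times bring it back towards linear absorption, so both regimes are sampled. The extra 6 μbar changes total pressure by only about 0.2%, and the fitted saturation power can absorb the small change in relaxation.

Methane contamination of the methyl chloride would give a real methane signal, but it would take about 270 ppm to match the intended 8 nbar, and about 70 ppm to shift the second result by 5%. A methyl chloride and argon blank would check both this and residual curvature.

I expect the two methane spectra essentially to coincide. After subtracting the empty-cavity rate of 62,500 s⁻¹, working in rates rather than times, the methyl chloride spectrum should keep its shape and be about 1.2 times as high.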